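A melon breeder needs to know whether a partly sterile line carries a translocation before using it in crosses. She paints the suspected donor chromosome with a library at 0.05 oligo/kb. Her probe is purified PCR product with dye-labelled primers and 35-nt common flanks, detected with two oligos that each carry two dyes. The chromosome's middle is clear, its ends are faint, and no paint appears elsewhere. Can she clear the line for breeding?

A PCR-amplified paint has four distinct flank sequences, because its two complementary strands both hybridize to the chromosome and each leaves two tails exposed.

**1. Why can she not yet exclude a translocation?**

A transferred tip could be too dim to see. The maximum dye count per strand is 1 + 2 × (flanks occupied). Her two secondaries fill half the sites, allowing three dyes where five are possible.

**2. How should she repeat the hybridization?**

She should premix four dual-labelled secondaries at 10 µM, matching the primer dye: both flanks and both reverse complements, each lacking the 2 nt nearest the genomic segment. About 1 µL each of premix and probe go into an 18–20 µL hybridization mix, which is denatured and left on the denatured slide overnight at 37°C. Although the secondaries can anneal to each other, the net effect should be brighter paint.

**3. When does a negative result become informative?**

The donor's ends must first be reliably visible. Since the approach needs validation in melon, she should confirm rising intensity with zero, two and four secondaries at fixed exposure. A transferred segment containing no library targets would still escape detection.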